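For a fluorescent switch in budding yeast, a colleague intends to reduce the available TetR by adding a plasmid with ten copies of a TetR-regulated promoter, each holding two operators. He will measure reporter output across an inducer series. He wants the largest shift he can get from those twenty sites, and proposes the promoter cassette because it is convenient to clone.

The cassette may give him less effect per site than he could get. In E. coli, bare TetR operators make stronger decoys than intact promoters with equal operator numbers. That makes them the best first bet in yeast, though the ranking needs checking there. He should build twenty operators separated by varied 10–30 bp spacers, without promoter elements and with a downstream terminator. He should also watch uninduced output, since decoys raise leak in the bacterial sensor. I recommend running dose-responses for both twenty-site designs beside the empty vector before committing to either.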